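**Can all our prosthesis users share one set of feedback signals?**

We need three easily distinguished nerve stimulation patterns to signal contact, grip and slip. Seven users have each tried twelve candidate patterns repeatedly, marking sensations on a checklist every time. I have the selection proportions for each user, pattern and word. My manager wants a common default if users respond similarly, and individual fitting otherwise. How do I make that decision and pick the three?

**Best answer**

Your decision depends on whether the same patterns feel far apart to everyone. Matching users word for word could send you into needless individual fitting, since a contrast that one calls "press versus flutter" may be another's "squeeze versus prickle." Baseline correction leaves that mismatch intact.

Using perceived trials only, calculate within each user d(a,b) = √Σ(pₐ − pᵦ)², where p is a word's selection proportion and the sum covers all words. You get 66 distances between different patterns. Correlate these between every two users.

Before treating a low correlation as a reason to customize, check for noise. Split each user's trials randomly in half, correlate the two sets of distances, and estimate reliability as 2r/(1+r). Poor reliability calls for more trials. Reliable users who disagree are candidates for individual fitting.

If agreement is high, divide each user's distances by their maximum, average across users, and shortlist the trio whose smallest distance is largest. Confirm that it is well separated for each person. Evidence for this approach is limited, so have users identify the three signals blind before adopting them.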